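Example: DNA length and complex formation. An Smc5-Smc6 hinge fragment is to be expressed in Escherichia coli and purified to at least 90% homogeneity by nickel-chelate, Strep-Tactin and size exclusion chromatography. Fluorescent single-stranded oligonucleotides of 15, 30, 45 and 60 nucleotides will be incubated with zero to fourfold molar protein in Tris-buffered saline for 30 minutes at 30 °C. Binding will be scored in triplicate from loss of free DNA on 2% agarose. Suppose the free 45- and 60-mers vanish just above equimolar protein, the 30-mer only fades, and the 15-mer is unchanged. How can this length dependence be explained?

If I were misled here, it would be because free DNA disappeared without being bound, which the protein-free lane could not reveal. Could a nuclease do that? It would have to survive three different purification steps, work without added magnesium, spare the 15-mer and happen to finish both long substrates just above equimolar protein. Digestion would also leave fluorescent fragments on the gel. I find that unlikely, and a glance for shifted material would confirm it.

I also wonder whether short complexes fall apart during electrophoresis. That is plausible and could exaggerate the contrast, so I would not claim that the 15-mer never binds. But faster dissociation would itself reflect less stable binding, leaving the ranking intact.

My reading is that the hinge needs an extended stretch of single-stranded DNA for a stable grip, probably because the strand contacts several basic patches. The 15-mer reaches too few, the 30-mer makes a partial or unstable set of contacts, and the 45- and 60-mers make enough. Stable binding therefore needs roughly 30–45 nucleotides under these conditions. Disappearance near equimolar protein suggests about one hinge per long oligonucleotide, with a Kd well below the DNA concentration, so those two lengths could still differ in affinity.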